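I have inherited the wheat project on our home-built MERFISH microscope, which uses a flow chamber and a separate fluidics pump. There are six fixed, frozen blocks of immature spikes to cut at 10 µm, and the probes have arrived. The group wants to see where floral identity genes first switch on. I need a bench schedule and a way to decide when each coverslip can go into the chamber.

What does the camera need? It needs spots that stand above background fluorescence. Our animal protocol waits for transparency, but protease and detergent probably leave cell walls standing, so I could wait all week and discard usable wheat. Different optics won't change that.

I'll therefore track fluorescence. Before hybridizing, I'll photograph each section at 10× in the DAPI channel, photobleach in 70% ethanol for 3–8 hours, and photograph again with identical settings. Bright sections get the longer times.

Once hybridized and embedded, they get one day at 47 °C in clearing buffer with proteinase K. Then they wait in enzyme-free buffer at 37 °C for one to four days. A visible outline won't earn another digestion.

On imaging morning I'll look again, bleach three more hours if necessary, and stain with DAPI and PolyT. If the stains worked, background has dropped and nuclei are distinct, I'll load.

These timings aren't proven optimal, and there is no established brightness cutoff. I'll mount spares and match my photographs to our first decoded runs to learn what this microscope tolerates.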